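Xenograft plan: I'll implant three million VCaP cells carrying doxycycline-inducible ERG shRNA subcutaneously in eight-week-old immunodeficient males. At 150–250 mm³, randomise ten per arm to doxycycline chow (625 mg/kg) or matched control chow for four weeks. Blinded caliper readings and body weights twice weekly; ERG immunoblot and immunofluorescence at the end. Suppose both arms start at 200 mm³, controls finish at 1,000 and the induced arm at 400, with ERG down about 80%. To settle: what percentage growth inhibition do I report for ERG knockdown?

Let's follow the tumour volume from injection to the final percentage. Some implanted cells die and some grafts never take, but those losses come before randomisation. Both arms then hold 200 mm³ that grew before treatment, so we subtract it when asking how much growth was prevented.

Next, doxycycline passes from chow to blood to tumour, where it induces the hairpin. It can also reach mitochondrial ribosomes and inhibit metalloproteinases, so could it slow growth by itself? This is a standard induction diet, giving plasma levels of very roughly one or a few micrograms per millilitre, generally below those that strongly inhibit proliferation. To explain our result, it would have to remove 600 of the 800 mm³ gained by controls. A small contribution is possible, but one that large is unlikely, whereas losing 80% of ERG is a good reason for ERG-dependent VCaP cells to slow. If the mice ate too little of the chow, we would see it in their weights.

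The calipers then count everything in the lump, including stroma, fluid and dead tissue, so our number describes volume and cannot distinguish killing from slower division. At harvest we measure ERG only in what remains. Strongly silenced cells may have dropped out, but the 80% reduction tells us that escapers have not taken over.

Controls gained 800 mm³ and induced tumours gained 200 mm³, so we report 100 × (1 − 200/800), or 75% tumour growth inhibition with doxycycline-induced ERG knockdown at four weeks. We should state the formula, because comparing final volumes alone gives 60%, and name the comparator as the same cells on control chow. A non-targeting hairpin with and without doxycycline would measure any small drug contribution, but 75% is the figure for this design.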